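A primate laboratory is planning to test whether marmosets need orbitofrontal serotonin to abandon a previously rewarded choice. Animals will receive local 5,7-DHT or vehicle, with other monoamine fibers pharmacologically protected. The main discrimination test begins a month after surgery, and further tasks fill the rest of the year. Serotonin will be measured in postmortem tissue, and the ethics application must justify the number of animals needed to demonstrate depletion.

Start with what determines the tissue concentration. A local infusion removes serotonin fibers while largely preserving the raphe neurons that supply them. Serotonin can then return, probably because axons regrow. The deficit at time t, in percentage points, is D(t) = 100 × (1 − lesion mean/sham mean), and it can shrink throughout the experiment.

In rat orbitofrontal cortex, D can go from around 80 at three weeks to around zero after three months, although medial prefrontal recovery is incomplete. Marmosets can also recover, but the rat timings are thinly supported and may not transfer.

Next, connect D to sample size. With n animals per group, the difference between means has standard error SD × √(2/n). For 80% power at two-sided 0.05, D must equal about 1.96 + 0.84 = 2.8 standard errors. Rearranging, with a small-sample correction, gives n ≈ 16 × (SD/D)² + 1. For an assumed SD of 25, a deficit of 60 requires four per group, a deficit of 10 requires 101, and no number suffices at zero. Collection time thus dominates the calculation, and the design follows.

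1. Pilot the timing in marmosets at the intended dose.
2. Keep the main test within the depleted period, since a later null effect could reflect recovery.
3. Prepare a separate cohort with identical infusions and its own shams, and collect it as that test begins.
4. Size this cohort using the deficit and SD expected on that date, allowing for attrition. Add a later collection if the claim requires continuing depletion.
5. Compare raw serotonin, noradrenaline and dopamine concentrations with shams in target and adjacent cortex. Adjacent tissue can itself change, so avoid using it as the baseline.
6. Report the year-end assay as a measure of recovery, without excluding animals for normal values.

This validates the procedure, although it cannot confirm each tested marmoset's lesion.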